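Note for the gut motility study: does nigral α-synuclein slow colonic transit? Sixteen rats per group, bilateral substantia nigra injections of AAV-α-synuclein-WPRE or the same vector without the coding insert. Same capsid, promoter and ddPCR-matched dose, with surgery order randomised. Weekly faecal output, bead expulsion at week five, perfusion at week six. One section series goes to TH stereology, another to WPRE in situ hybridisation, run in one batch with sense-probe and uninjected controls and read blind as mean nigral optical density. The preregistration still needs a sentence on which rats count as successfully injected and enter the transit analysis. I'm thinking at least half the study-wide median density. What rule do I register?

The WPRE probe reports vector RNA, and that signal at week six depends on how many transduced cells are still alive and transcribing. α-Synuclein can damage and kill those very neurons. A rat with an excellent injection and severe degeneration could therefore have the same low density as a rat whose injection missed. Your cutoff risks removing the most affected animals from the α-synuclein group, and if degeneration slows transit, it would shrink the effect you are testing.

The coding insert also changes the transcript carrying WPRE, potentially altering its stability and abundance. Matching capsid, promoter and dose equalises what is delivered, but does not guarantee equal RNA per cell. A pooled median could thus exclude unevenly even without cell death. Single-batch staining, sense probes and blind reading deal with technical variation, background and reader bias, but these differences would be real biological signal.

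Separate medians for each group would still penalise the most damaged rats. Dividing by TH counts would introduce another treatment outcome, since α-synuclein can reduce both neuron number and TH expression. What, then, would a well-injected control look like? Its RNA has no coding sequence and may be handled differently, but argument cannot say whether that outweighs neuron loss in the other group. The empirical answer, on limited evidence, is that a non-coding vector can give weak puncta while a coding transcript fills the cell, leaving the controls dimmer even when α-synuclein has killed many neurons. Nuclear retention or faster decay may be responsible. Your cutoff could thus discard good controls too. Where the label lies should say more about targeting than how dark it is.

Register this sentence: "A rat enters the transit analysis if, on blind outlining of serial sections, the territory containing WPRE-labelled cells, whether punctate or filled, covers at least half of each substantia nigra; optical density will not determine inclusion." One half is a working convention and has not been validated. Before scoring, compare a few control-vector sections with uninjected tissue at high magnification, to see whether the signal is punctate here and to fix a detection threshold that captures isolated puncta.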